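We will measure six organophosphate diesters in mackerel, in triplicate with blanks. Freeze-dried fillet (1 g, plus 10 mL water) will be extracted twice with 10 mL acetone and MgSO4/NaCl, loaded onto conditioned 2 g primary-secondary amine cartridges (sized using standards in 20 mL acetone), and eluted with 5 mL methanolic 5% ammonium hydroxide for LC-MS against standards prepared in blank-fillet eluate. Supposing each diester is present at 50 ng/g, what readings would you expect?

The mass spectrometer responds only to diester that reaches the vial. Complete recovery would put 50 ng into 5 mL, giving 10 ng/mL. Could fish components hide that signal by suppressing ionisation? They could, but standards in blank-fillet eluate should suffer about equally, and blanks should expose interfering peaks. Those standards never pass through the cartridge, though, so I would see good calibration even if every sample lost all its diester.

So will the cartridge retain them? It was sized with clean acetone, whereas salted-out mackerel extract carries water, some salt, lactate, free fatty acids and phospholipids. I estimate roughly 1–2 mmol of nominal amine capacity, facing perhaps several tenths of a millimole of acids and only about a nanomole of diesters. The acids alone need not saturate it. However, they arrive with up to a few hundred milligrams of lipid, in wet, salty acetone that weakens polar retention and supplies competing ions. Together, these make substantial breakthrough plausible even where clean standards were fully retained.

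I therefore expect readings below 50 ng/g, probably well below for the most weakly retained diesters, possibly with close triplicates and clean blanks. The size of each loss needs a test. I would compare fillet spiked before extraction with extract spiked just before and just after the cartridge, and analyse the flow-through and a second elution. If breakthrough appears, I would defat and reduce the load or resize the cartridge with real extract, adding isotope-labelled diesters before extraction to correct the remaining losses.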